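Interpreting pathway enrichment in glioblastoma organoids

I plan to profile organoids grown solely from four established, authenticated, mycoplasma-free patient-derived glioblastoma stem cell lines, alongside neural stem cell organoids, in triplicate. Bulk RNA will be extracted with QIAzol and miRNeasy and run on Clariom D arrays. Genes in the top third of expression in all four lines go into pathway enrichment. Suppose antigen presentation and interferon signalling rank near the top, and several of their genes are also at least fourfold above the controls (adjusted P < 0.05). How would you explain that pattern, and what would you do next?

The most likely explanation is that the glioblastoma cells themselves run an interferon-responsive, antigen-presenting programme more strongly than the neural stem cells do.

Immune signatures in bulk tumour tissue often come from leukocytes, so could some have carried over from the patients? They would have to persist in all four lines, yet macrophages and lymphocytes do not expand in stem cell medium and are lost over the passages needed to establish a line. Nor are they needed to explain the result, since tumour cells readily express HLA-A, HLA-B, B2M, TAP1 and STAT1. The fourfold difference also shows that the signal goes beyond the ordinary abundance of these transcripts.

Next, identify the genes driving the enrichment and confirm them by RT-qPCR in each line. Measure surface HLA class I by flow cytometry and phosphorylated STAT1 by western blot. Then apply a JAK inhibitor or block the type I interferon receptor to test whether autocrine signalling sustains the programme, and whether losing it alters growth or self-renewal.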